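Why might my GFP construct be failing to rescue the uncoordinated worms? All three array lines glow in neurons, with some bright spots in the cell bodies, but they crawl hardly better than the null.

Most likely GFP is disrupting the protein, though excess expression could also explain the spots and poor rescue. Inject the same construct without GFP, alongside a dilution of the fusion, and compare thrashing in three lines each.

- If only the untagged version rescues, move monomeric GFP to the other end with a flexible linker, preserving any signal peptide, or use SL2::GFP.
- If the fusion rescues at 1 to 5 ng/µl (with carrier DNA to 100), the dose was too high. Your existing arrays making wild types uncoordinated would support this.
- If neither rescues, suspect the promoter, isoform or a coding error. Sequence the plasmid and try the whole genomic locus or a fosmid, since muscle may need the gene too.

If arrays remain troublesome, tag the endogenous gene with CRISPR.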